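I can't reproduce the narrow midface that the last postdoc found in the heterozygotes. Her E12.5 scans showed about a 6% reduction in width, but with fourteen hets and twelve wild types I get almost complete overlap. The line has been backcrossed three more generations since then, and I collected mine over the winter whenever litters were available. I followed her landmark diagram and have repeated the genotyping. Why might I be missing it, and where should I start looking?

My first suspect is variation in developmental stage. The face changes so quickly at E12.5 that a few hours can hide 6%, and litters collected across a winter may vary considerably. I'd check in this order, using existing scans first.

1. Stage both cohorts by limb shape or tail somites. Plot width against stage and head size, then fit genotype with stage as a covariate and litter as a random effect. See whether hets are narrower than their own littermates.
2. Landmark about ten of her scans twice, blind to genotype. If you can't recover her measurements, you're probably reading the diagram differently, so compare your points with her coordinates.
3. Compare fixation, staining times, mounting and voxel calibration. Shrinkage can differ by more than your effect, so look for shifts among wild types and account for batch. Bouin's can shrink young heads by roughly a quarter in linear size and distort them in ways rescaling won't undo. Formaldehyde with glutaraldehyde usually shrinks them far less, though lightly fixed heads may sag if scanned in air. This varies between labs, so if protocols differed, check each by photographing a few embryos fresh, fixed and after scanning.
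4. If her result holds and yours stays flat, genetic background becomes the best candidate, since three backcrosses can remove modifiers, especially early in backcrossing. Test this with archived stock or a cross to the earlier strain.

Before breeding more, calculate the confidence interval on your adjusted difference. If it includes a 6% reduction, you haven't contradicted her. First estimates also tend to run high, so size any repeat for about 3%, with short mating windows and littermates processed together.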